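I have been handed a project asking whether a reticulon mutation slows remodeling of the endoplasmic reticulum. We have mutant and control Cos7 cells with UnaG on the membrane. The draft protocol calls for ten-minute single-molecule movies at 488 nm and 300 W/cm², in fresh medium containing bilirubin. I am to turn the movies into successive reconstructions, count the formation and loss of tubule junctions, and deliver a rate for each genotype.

Ordinarily I would keep the medium aerated and start counting junctions, but that could measure light damage instead of the mutation. Prolonged illumination this strong can freeze cells that still look intact. Oxygen also makes UnaG switch off about five times faster, so undetected molecules could masquerade as broken tubules.

I need scavenger plus bilirubin for both genotypes. Blinking will continue, with more photons per event and better protected cells. My base will be phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose. It gets 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin right before use.

One-second reconstructions will require high-density analysis. I expect localization counts to drop by about half and then level off, so I will match counts across time windows before scoring junctions.

I will restore growth medium and compare movement in illuminated and unilluminated cells for several hours. Survival does not prove normal remodeling, so I will also check low-light dynamics in both media before attributing any difference to the mutation.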